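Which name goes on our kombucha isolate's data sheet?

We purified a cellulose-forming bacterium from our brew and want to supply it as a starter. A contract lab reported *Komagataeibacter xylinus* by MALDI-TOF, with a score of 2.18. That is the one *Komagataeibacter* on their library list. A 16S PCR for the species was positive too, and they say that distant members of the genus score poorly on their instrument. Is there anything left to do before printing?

**Best answer**

Printing now could put the wrong species on every batch. Your evidence supports "*Komagataeibacter* sp."

With just one entry available, a close sister species has nothing better to match and may share enough peaks to exceed 2.0. Its 16S primer sites may be identical as well. Poor scores from distant species tell you nothing about whether the closest ones would be rejected.

Ask for nearly full-length 16S sequencing against type strains, although that gene often cannot separate close species. Follow it with a bootstrapped maximum-likelihood tree of joined housekeeping genes, for example *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Yours should sit inside the *K. xylinus* cluster, since an adjacent branch could be something else.

If that is unclear, get a genome and calculate average nucleotide identity both ways against the type strain. Species divide at about 95–96%. Keep "sp." if nothing matches.

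Not every lab finds this problem, and it may not affect your genus. Ask yours to run a verified nearest relative and see what name comes back.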